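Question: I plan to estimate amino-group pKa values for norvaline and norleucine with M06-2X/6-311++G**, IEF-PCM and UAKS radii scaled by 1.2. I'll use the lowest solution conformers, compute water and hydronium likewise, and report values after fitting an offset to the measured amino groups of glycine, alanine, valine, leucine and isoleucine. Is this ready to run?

Best answer: Comparing charge states inside a cavity does invite a systematic error, because different amounts of electron density stray outside and the consequences may not cancel. That is probably why raw IEF-PCM values for amino acids can be about two units high, and why D-PCM with escaped-charge compensation is preferred for unfitted work.

To mislead you, however, that shift has to reach the reported number. You are fitting an offset to the same group in close relatives, so whatever bias they share is subtracted, even if every raw value is high. With such a fit, IEF-PCM can do as well as D-PCM or better. Run it as written, with the same settings for the references and the targets.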